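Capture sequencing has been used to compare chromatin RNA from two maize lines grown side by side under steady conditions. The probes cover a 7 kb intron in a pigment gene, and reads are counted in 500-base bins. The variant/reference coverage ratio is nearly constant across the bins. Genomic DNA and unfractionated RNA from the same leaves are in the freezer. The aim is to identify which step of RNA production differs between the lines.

Question 1: Does the constant ratio establish that only initiation differs?

Answer: It does not. Probes also capture excised introns left on chromatin. When these decay slowly from 5' to 3', their coverage can offset the nascent gradient, so faster splicing produces no slope.

Question 2: What should be measured next, and what should be read first?

Answer: Capture total RNA without poly(A) selection, using genomic DNA to calibrate the bins. Read the reference line's profile first. Falling coverage implies that lariat degradation is faster than elongation, in which case a total RNA ratio rising toward the 3' end points to slower splicing. With rising reference coverage, it points to faster splicing. Both readings assume unchanged lariat degradation and little termination inside the intron.

Question 3: How are the changes estimated?

Answer: Model coverage at position x as F[(L − x)/v + 1/ks + fx/kd], where L is intron length, F and ks are initiation and processing rates, and v and kd are elongation and degradation speeds. Constrain v independently. Fit both fractions' ratios jointly, with lariat fraction f equal to 1 in total RNA and shared between lines in chromatin. Vary the baseline rates, and trust the direction of a processing change above its magnitude.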